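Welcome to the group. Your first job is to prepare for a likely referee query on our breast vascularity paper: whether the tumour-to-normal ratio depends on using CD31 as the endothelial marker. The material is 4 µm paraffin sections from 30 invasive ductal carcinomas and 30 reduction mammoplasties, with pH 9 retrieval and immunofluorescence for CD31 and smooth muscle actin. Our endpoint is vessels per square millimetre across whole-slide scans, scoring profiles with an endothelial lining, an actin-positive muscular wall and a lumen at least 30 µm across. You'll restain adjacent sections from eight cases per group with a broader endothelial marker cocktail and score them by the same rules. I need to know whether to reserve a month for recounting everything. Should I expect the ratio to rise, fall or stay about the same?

A broader cocktail changes the ratio only if it reveals vessels that CD31 missed, that pass your scoring rules, and that add proportionally more to one group. The obvious candidates are weakly stained sprouts and immature capillaries in the tumours, which could raise a total microvessel count. But you require a muscular wall and a lumen of at least 30 µm, so those stay excluded however brightly they stain. You are essentially counting arterioles, muscular venules and larger vessels, whose endothelium is reliably CD31 positive. Even a patchy lining is usually recognisable at that size.

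Lymphatics are the next possibility, since they can be wide and weak for CD31. Most in the breast lack a muscular coat, though, and the muscular collecting vessels should be too few to move the ratio much. Tumour myofibroblasts could put actin beside a newly visible channel, but diffuse stromal actin is not an organised wall, and the same rule applies to both stains.

Could the normal count rise instead, lowering the ratio? If the cocktail includes CD34, it will stain normal breast fibroblasts, and ducts do have a lumen and an actin-positive myoepithelial ring. However, that CD34 lies outside the ring and the lining is epithelial, so ducts still fail. Fixation differences between carcinomas and reductions might also weaken CD31 in one group, but pH 9 retrieval suits this antigen, and a large vessel would have to lose nearly all its signal to be missed.

That leaves sampling. Vessels this large continue through adjacent 4 µm sections, so you will mostly be scoring the same ones. Eight cases per group can differ from the full thirty by chance, so compare the cocktail ratio with the CD31 ratio from those same sixteen cases.

Expect the ratio to stay about the same. I am quite confident of that, and I would not reserve the month.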